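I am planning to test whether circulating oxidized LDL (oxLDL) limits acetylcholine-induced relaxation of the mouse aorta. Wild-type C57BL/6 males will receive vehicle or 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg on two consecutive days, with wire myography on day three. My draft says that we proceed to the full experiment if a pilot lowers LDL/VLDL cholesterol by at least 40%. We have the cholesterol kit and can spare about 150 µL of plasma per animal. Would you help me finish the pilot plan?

Change the criterion for proceeding to a fall in oxLDL per mL of plasma. Your mice could pass the cholesterol test with their oxLDL exposure intact.

On this regimen, expect LDL to drop by about half while the remainder becomes nearly twice as oxidized. Taking vehicle as 1, total oxLDL ≈ LDL concentration × oxidation per unit of LDL, or about 0.5 × 2. That leaves roughly 100% of the control exposure, and unchanged relaxation would tell you nothing about oxLDL.

I would write the pilot this way.

1. Have EDTA and antioxidants ready in the collection tubes to stop oxidation after bleeding. Keep the cholesterol kit for verifying drug action.
2. Dot the same volume of each plasma onto paired membranes, including native and oxidized LDL standards. Probe one with E06, which recognizes oxidized phospholipids, and the other for apolipoprotein B (apoB).
3. Use replicate precision and variation among vehicle mice to set the required drop in oxLDL per mL. Report E06/apoB separately as oxidation per particle.
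4. Pool spare plasma within groups and recover LDL by gel filtration. Measure 8-isoprostane at equal protein concentrations, then see whether the multiplication above agrees with the blot.
5. Should oxLDL fail to drop, postpone myography and tackle oxidation as well. Mice deficient in the oxidase Nox2 start with less oxLDL, though some remains. Repeat the pilot with drug and vehicle in each genotype and compare within genotype, since Nox2 loss can itself affect vessels.
6. If verified depletion changes relaxation, give back oxidized or native LDL matched for apoB. Only the oxidized preparation should reverse the change. Screen each native lot for background oxidation first.

The expectation of an unchanged total is an inference from limited short-term evidence, with no established mechanism and no test of vascular function. Repeat these measurements if you extend dosing or move to hyperlipidemic mice.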